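Dear colleague,

On blood agar, a certain Bordetella mutant takes three days to make small colonies. Put them directly into defined broth and they fail to grow. Restreak them first on a solid version of that broth, and they then grow in it almost normally, for reasons still unknown.

Protein-producing yeast has an equally unexplained habit. Kept waiting longer in slow continuous culture, it can need more sugar just to stay alive once growth is nearly stopped, and more cells die. With both microbes, the route into the experiment affects what comes out, which brings me to your plan.

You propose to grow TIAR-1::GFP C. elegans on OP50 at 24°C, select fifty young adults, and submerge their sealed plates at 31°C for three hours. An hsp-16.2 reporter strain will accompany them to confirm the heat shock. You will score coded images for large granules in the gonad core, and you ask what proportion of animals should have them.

Your control verifies the challenge, but says little about the state in which the animals meet it. That state is built during growth and can outlast the conditions that built it. Your days at 24°C are the counterpart of the blood agar and the yeast's wait, though I claim no common mechanism. Here the effect happens to be suppression, possibly by acclimation. Expect large core granules in fewer than five of your fifty. Since the reporter will light up and the oocytes will form granules, you might decide that cores simply respond poorly to heat.

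They respond very well when worms are raised at 20°C, so please depart from the custom of growing germline strains warm. Use endogenously tagged TIAR-1, which stays visible at 20°C, and keep the animals fed there from hatching. Don't count on a short cool interval working like the bacterium's extra plate. Pick mid-L4s, wait 18–20 hours, heat, and image immediately. You can then expect large core granules in about 85–100%.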